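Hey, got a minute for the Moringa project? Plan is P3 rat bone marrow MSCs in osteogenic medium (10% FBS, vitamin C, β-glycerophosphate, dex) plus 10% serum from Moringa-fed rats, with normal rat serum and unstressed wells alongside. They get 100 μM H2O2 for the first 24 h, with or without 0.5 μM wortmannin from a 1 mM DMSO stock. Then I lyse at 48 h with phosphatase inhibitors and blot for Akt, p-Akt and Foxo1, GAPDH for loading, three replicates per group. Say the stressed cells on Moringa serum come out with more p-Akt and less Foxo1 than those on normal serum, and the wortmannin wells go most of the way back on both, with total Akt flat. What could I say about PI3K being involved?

My first thought is whether the DMSO could move these proteins itself. Going from 1 mM to 0.5 μM leaves 0.05%, which is very unlikely to reverse most of both changes. I'd match it across wells, but it isn't a persuasive explanation.

Next I wonder about timing, since wortmannin is short-lived in medium. It binds PI3K covalently, though, so inhibition outlasts the free drug, and recovery would tend to shrink the reversal you see. It does mean the 48 h blot could partly reflect consequences of earlier inhibition.

I also consider selectivity. At 0.5 μM, wortmannin can touch other kinases, but lower p-Akt with steady total Akt and restored Foxo1 fits PI3K inhibition well, since Akt phosphorylation promotes Foxo1 export and degradation.

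I'd therefore say that the higher Akt phosphorylation and lower Foxo1 in stressed MSCs given Moringa serum are largely wortmannin-sensitive, supporting PI3K/Akt involvement. Comparing against normal serum plus wortmannin will show how much of the Moringa increment disappears, beyond the loss of basal signalling. I'd stop short of claiming that Moringa activates PI3K directly, or that this pathway improves survival or osteogenesis, which these blots don't measure.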